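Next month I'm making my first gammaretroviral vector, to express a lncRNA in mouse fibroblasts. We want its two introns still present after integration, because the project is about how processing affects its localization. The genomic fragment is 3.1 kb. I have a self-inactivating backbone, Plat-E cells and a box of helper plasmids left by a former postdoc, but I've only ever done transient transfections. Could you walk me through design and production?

Clone the fragment antisense to the LTRs, or its introns will be spliced out before packaging.

1. Give it its own promoter and a one-directional polyA signal (BGH, not full-length SV40), plus a separate forward selection marker. Prefer a doxycycline-inducible promoter, with rtTA in the fibroblasts, because opposing transcripts form double-stranded RNA, lowering titer. For constitutive expression, insert a genome-sense intron carrying an antisense polyA signal 10 to 30 nucleotides after the lncRNA's transcription start. It stops that transcript in producers and splices out before packaging. Prefer a backbone without competing splice sites.

2. Transfect a 70% confluent 10 cm Plat-E dish with 10 µg vector and 30 µg PEI, alongside a GFP control dish. Plat-E needs no helpers, and with that insert, the RNAi suppressor Nodamura B2 may lower titer.

3. Change medium overnight, harvest at 48 and 72 hours, and filter (0.45 µm).

4. Infect dividing fibroblasts with fresh supernatant and 8 µg/mL polybrene. Select after 48 hours.

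5. Confirm both introns, and loss of any stop insert, by sequencing a vector-specific genomic PCR product.

If titer is poor or the fragment rearranges, use piggyBac, which has no RNA intermediate.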